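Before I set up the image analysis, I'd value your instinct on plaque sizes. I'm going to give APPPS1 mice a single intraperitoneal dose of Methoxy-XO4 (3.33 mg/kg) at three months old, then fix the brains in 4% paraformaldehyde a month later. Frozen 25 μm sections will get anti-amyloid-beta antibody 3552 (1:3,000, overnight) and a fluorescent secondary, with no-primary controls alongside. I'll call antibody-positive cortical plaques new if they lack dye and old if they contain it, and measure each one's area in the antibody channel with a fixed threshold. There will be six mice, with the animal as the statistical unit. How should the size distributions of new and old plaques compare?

What catches my eye is that your two labels see slightly different things. Methoxy-XO4 binds fibrillar cores, while the antibody also picks up diffuse amyloid, so an old diffuse deposit could pass as new. To upset the comparison, though, such deposits would have to be common and fairly large. Cortical plaques in APPPS1 mice at this age are overwhelmingly compact and cored, with diffuse material mostly forming a halo around them, so they should take up the dye well. A few large strays would only narrow the gap, and I'd keep your classification.

Deposition begins at around six weeks, so your old plaques will have had roughly one to two and a half months to grow, and the new ones a month at most. I'd expect new plaques to be clearly smaller, bunched at the low end, with old ones shifted upwards, more widely spread and trailing into a long right tail. There will be some overlap. Take the median area for each class in each mouse, and compare the six pairs.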